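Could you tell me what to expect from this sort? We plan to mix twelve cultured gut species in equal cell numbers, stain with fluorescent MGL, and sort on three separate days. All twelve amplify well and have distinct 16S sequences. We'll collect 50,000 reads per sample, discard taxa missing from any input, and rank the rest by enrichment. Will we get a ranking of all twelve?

You should. I did pause at the discard step, since a compulsory minimum tends to remove the smallest true cases wholesale. Geneticists who demand a minimum length for DNA carried along by mobile elements miss the tiny segments that really were carried.

For that to happen, though, some real candidates must lie below the minimum. In stool they can: a binder too rare to register in the input appears after sorting, and deserves a pure-culture test even if it looks like a contaminant. Your mixture has no such members. Each species makes up about 8% of the cells and should give thousands of reads, so even a tenfold shortfall would leave it easily detected.

Keep your filter, score each species as the positive proportion of events times its share of the positive fraction, divided by its input share, and average across days.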